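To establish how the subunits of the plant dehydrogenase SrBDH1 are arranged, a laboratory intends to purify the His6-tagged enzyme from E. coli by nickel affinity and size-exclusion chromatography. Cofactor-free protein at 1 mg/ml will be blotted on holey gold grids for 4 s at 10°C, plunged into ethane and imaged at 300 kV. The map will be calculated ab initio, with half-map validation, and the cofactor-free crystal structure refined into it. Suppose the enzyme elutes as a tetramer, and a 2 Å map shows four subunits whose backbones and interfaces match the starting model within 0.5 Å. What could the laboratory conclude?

Suppose we ended up with the wrong arrangement despite good half-map agreement. Where could the error have entered? Half-maps measure reproducibility, so they would miss a distortion shared by all the particles. The air–water interface can damage proteins in a thin film, just as lattice contacts can favour an assembly in a crystal.

But those are very different forces. To mislead us, they would have to produce the same wrong interfaces to within 0.5 Å, while also matching the tetrameric size seen in solution. Interface damage usually gives broken or heterogeneous particles, so that coincidence is very unlikely.

Could we have imposed the agreement by starting from the crystal model? The map was calculated ab initio, and at 2 Å its side-chain density would expose misplaced subunits. Model bias cannot plausibly explain the match.

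We can therefore conclude that cofactor-free SrBDH1, as purified, is a homotetramer with the subunit arrangement seen in the crystal. Its backbone and interfaces are essentially the same by both methods, so neither crystal packing nor vitrification has appreciably distorted them, and this is very likely its structure in solution.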